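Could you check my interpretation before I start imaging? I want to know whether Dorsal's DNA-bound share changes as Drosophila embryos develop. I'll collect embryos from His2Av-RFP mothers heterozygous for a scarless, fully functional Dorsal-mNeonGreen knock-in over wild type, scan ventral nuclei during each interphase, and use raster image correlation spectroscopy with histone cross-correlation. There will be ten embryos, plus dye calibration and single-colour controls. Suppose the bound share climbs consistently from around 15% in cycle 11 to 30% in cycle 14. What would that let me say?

My first thought is that only about half the Dorsal is visible, and the untagged half competes for the same sites. But a fully functional tagged protein should partition just as the untagged one does, making it a fair tracer for the whole pool. To manufacture a doubling, the tag would need a binding bias that changes strongly with stage, and I see no reason for one. Heterozygosity matters for absolute concentrations, but it should leave the share intact.

Next I wonder whether the measurement itself drifts as nuclei shrink and chromatin becomes more structured. Nuclear edges can add correlation to both channels, and changing histone texture affects the amplitudes. The single-colour controls cover bleed-through, while masking nuclear interiors and normalising to the histone autocorrelation at each stage should deal with most of the rest. A residual twofold error seems unlikely, particularly if the slow component of Dorsal's own autocorrelation rises too. I would compare equivalent points in interphase, since Dorsal re-enters nuclei after every mitosis.

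So I would accept your reading: in ventral nuclei, the share of nuclear Dorsal associated with chromatin roughly doubles between cycles 11 and 14, and this should hold for untagged Dorsal as well. Here, "bound" means tracking with histone-marked chromatin on the timescale of the scan. The result would not identify particular enhancers or establish higher affinity, since more accessible sites or more DNA per nuclear volume could also raise the share.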